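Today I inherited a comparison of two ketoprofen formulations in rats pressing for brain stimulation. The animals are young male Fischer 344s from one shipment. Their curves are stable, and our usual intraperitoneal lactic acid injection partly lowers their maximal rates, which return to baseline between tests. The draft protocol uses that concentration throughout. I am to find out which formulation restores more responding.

Is one concentration acceptable? It would worry me in a mixed-sex Fischer 344 cohort, where females can be as depressed by 1.8% as males are by 5.4%, and may stay impaired for two weeks or more after 5.4%. That evidence is limited and varies between laboratories, so anyone adding females should pilot each sex. But these rats are all males, and their depression is already partial and reversible. I'll keep the single concentration, counterbalance the formulations and vehicle, check baselines as usual, and compare restoration of maximal rate within rats.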